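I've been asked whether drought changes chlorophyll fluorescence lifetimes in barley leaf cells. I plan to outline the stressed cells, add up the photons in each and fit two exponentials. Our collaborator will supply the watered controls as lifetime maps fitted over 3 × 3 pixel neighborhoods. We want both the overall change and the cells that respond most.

First I need the collaborator's raw histograms, or watering and analysis will change together. In healthy human retinal pigment epithelium, whole-cell fits give longer mean lifetimes than neighborhood fits, possibly because extra photons fill out the slow tail. Good fits don't rule that offset out.

Leaves needn't behave alike. Findings vary among labs, and the gap can change with photon count and algorithm. I'll run several leaves both ways, then compare odd and even frames to see which single-cell values repeat.

For both groups, I'll sum histograms within complete cells, drop one-pixel borders, require 300 photons and fit two exponentials by maximum likelihood, aiming for similar counts.

In that retinal tissue, single-cell components repeat poorly while phasors repeat very well. So I'll calculate g and s, the photon-weighted averages of cos(2πft) and sin(2πft), where t is arrival time and f is laser repetition frequency, and calibrate for each instrument's response.

I'll estimate the drought effect from identically processed image averages, and pick out responding cells by phasors unless their fits also repeat well.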